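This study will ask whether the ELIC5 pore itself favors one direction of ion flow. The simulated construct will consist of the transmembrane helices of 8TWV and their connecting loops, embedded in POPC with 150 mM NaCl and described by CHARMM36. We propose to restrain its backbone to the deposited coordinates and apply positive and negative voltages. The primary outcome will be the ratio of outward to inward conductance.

The deposited coordinates will serve as the restraint reference. That choice causes trouble in full-length ELIC5, where it yields about a quarter of the recorded inward conductance and calls for a long relaxation with a free backbone before any voltage runs. However, that false rectification comes from the extracellular domain and disappears when the domain is removed. Our construct contains only the membrane region, so the concern does not apply, whatever the mechanism by which the domain limits entry.

After equilibrating lipids and solvent, we will hold the backbone at 5 kcal/mol/Å² and perform three 150 ns replicates at each of 0, ±100 and ±250 mV. Current will be calculated as net charge transferred per unit time. We will fit a slope for each polarity and report their ratio, with uncertainty estimated from the replicates.

Because removing the extracellular domain inflates conductance, absolute values will be presented as properties of the truncated construct. Production will proceed directly from the deposited backbone, with no microsecond relaxation stage.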